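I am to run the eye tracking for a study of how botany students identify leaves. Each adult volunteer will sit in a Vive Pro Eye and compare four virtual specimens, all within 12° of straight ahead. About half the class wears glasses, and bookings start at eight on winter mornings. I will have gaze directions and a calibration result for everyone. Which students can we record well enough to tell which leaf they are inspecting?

My first thought is to keep whoever calibrates and put the failures down to strong prescriptions. That would lose students I could have tracked, and it would admit the occasional session that passes but tracks poorly.

The fit needs most of my attention. Informal experience is that glasses tend to push the rubber flaps at the bottom of this headset against its lenses, covering tracker illuminators. The student may still see perfectly. Lenses also tend to fog, especially in a cold first session. Calibration generally works with the flaps down and the headset warm, although reseating alone might account for the recovery.

I will therefore warm the headset first. There is no established time, so I will check that both its lenses and the glasses stay clear when worn. I will fold the flaps down during fitting, confirm that they stay off the lenses, and calibrate with the glasses on. After a failure, I will look for flaps and fog myself, refit and recalibrate.

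Next I will validate each session with head-fixed targets covering the positions and depths of the leaves. For each target, I will drop the first 0.5 s and use the following 1 s. The mean angle between gaze and the eye-to-target direction gives accuracy, and its standard deviation gives precision.

Glasses wearers do worse on both even after calibrating, and have errors of 5° or more about ten times as often as others. I cannot count on careful fitting to remove that difference, so they belong in the pilot that sets my leaf regions.

If a student's errors are small enough to separate the leaves, I will record. Otherwise I will recheck flaps and fog, refit and measure again. If trouble persists, I will try their own contact lenses or, provided they calibrate, larger leaves set farther apart. Only then will I exclude anyone.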